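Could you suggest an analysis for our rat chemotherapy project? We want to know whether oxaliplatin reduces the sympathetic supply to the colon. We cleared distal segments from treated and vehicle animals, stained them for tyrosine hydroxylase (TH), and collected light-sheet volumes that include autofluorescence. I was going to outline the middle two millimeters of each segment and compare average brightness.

Cleared bowel can lose its outer muscle, together with the richly innervated myenteric plexus, and still look whole. Your middle two millimeters could therefore mimic nerve loss through handling alone.

Have someone code the files, then render each entire segment as 3D surfaces from both channels. Turn the model, searching for ledges where muscle stops and submucosa becomes the exterior. Resolve doubtful areas in slices. Accept only wall in which the myenteric and submucosal plexuses are both complete, and drop segments without any. Keep faint staining within intact layers, since it may be your drug effect.

Next, view TH and remove the bright bundles entering from the mesentery, which raise the average. Follow their paths, because an intensity cutoff could also erase plexus. Exclude mucosa and lumen, then divide summed original TH within the mask by its volume.

These precautions rest on anatomy and limited neonatal mouse examples, so compare trimmed and untrimmed results in your rats. Before claiming fewer fibers, measure fiber length in the same mask, as TH per axon can also fall.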